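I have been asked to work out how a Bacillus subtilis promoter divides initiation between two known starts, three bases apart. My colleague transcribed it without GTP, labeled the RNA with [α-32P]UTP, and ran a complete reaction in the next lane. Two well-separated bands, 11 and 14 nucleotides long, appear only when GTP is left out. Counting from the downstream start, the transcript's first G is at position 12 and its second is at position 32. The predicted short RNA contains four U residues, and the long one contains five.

First I should write down every length each start could give, including those made if the polymerase gets past the first G. Length is the stop position minus the start position. The downstream start gives 11 nucleotides at the first G and 31 at the second. The upstream start gives 14 and 34.

I check because leaving out a nucleotide makes an imperfect block. When the gap between two stops equals the gap between the starts, downstream RNA that escapes the first stop lands exactly on the upstream band. That band is then only an upper bound until its 5′ end is identified.

Here the stops are twenty bases apart and the starts only three. Anything that escapes will run far above both bands. The complete reaction lacks these bands, which also argues against abortive products. Length is enough to assign them, so I have no reason to order γ-labeled nucleotides.

I will subtract background and correct for U content. With L and B as the 14-mer and 11-mer signals, I will report the upstream share as (L/5)/(L/5 + B/4).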